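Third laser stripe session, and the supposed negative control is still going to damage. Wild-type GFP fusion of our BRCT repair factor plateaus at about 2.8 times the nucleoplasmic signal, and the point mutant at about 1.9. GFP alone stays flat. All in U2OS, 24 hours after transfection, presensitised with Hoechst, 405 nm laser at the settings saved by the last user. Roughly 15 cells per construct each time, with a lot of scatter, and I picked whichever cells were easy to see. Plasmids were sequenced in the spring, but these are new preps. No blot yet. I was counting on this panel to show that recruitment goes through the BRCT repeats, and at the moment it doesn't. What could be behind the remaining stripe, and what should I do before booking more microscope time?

My best bet is that heavy damage and overexpression are exposing a second recruitment route. Your mutant already loses half the enrichment above baseline (0.9 versus 1.8), which suggests the BRCT repeats contribute.

1. The inherited laser dose may be too high. Hoechst plus 405 nm light drives strong PARP-dependent recruitment, which can bypass phosphopeptide binding. Find the lowest dose that recruits wild type, then try 1 to 10 µM olaparib for an hour.

2. Easily visible cells tend to be high expressers. Transfect less DNA and select a fixed, dim intensity range before irradiating.

3. Endogenous protein may carry the mutant along through oligomerisation. Deplete it and use siRNA-resistant constructs.

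4. The mutation may leave some binding, or another domain may contribute. Compare a BRCT deletion with the isolated wild-type and mutant repeats, checking that all are nuclear.

Before booking, sequence both new preps to exclude a mix-up or wild-type contamination, and blot for full-length protein at similar levels. Plot your existing enrichment values against starting nuclear brightness, and compare early and late time points. Mutant stripes mainly in bright cells implicate expression, while an early, fading stripe suggests PARP.

Spend the next session on the dose titration and olaparib comparison, with Hoechst treatment fixed. If a reproducible remainder survives these controls, report recruitment as partly BRCT-dependent.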